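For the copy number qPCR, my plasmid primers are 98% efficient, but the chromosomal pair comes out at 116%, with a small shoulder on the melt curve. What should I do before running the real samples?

Fix or replace the chromosomal pair first. An efficiency of 116% with a melt shoulder suggests primer dimer or a second product, which would bias your copy numbers.

1. Run the products and no-template control on a 2.5% gel. A tiny band in the control suggests dimers, while extra template-dependent bands suggest mispriming.
2. Try annealing at 60 to 65 °C with 100 to 300 nM primers.
3. Repeat a five-point dilution series in triplicate, aiming for one melt peak and 90 to 110% efficiency, close to the plasmid pair. If only the most concentrated point runs late, dilute out the inhibitor.

Order two backup pairs now, against a single-copy gene such as dxs in E. coli, and switch if the shoulder survives one round of optimisation.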